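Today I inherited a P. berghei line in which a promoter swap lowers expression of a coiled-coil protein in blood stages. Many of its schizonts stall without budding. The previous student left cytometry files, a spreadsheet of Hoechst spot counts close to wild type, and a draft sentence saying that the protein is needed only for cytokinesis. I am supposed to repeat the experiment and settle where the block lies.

Above all, I must count Giemsa nuclei alongside the fluorescent spots, using the same culture at the same hour. The draft assumes that each spot has its own envelope. Yet this parasite partitions chromosomes within a closed nucleus and leaves the last nuclear division until budding. My stalled cells could have as few as half the nuclei that the spreadsheet implies.

I'll smear every two hours until wild type is past maturity, noting merozoites separately. A matching late aliquot gets Hoechst 33342 for ten minutes at 37°C, and its column will be headed "Hoechst foci". For each stain and line, I'll sort 100 schizonts into 2–5, 6–10 and over 10, in three independent runs. Segmented wild type should score about the same either way.

If cytometry shows normal DNA content and both counts match wild type, the draft remains plausible. If only the Giemsa count drops, I'll write "consistent with segregation without final nuclear division". That interpretation is lightly tested, and packed nuclei can look fused on smears, so either firm claim needs envelope imaging.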